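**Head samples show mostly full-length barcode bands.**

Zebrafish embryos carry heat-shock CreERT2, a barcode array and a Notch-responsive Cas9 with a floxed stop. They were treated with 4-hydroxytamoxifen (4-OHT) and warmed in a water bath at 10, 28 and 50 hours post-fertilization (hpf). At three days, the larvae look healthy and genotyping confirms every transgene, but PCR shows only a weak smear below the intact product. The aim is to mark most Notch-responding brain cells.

**Likely cause:** CreERT2 appears only briefly after each shock and recombines few cells. Three isolated shocks perform much like one, which edits about a fifth of barcodes.

**Remedy:** Deliver many mild pulses with the drug always present.

1. Apply 37°C for 35 minutes at 8 hpf.
2. Keep embryos overnight at 28.5°C in 10 µM 4-OHT.
3. At 24 hpf, put each in a separate PCR tube with 100 µl of this medium.
4. Switch off the thermocycler's lid heater and alternate 25 minutes at 37°C with 45 minutes at 28.5°C for 16 cycles. Exchange the drug after the fourth.
5. At approximately 48 hpf, give four further hours of 4-OHT in dishes, then wash.

**Verification:** Editing can reach about four fifths with no detectable added mortality. The schedule has had little validation, so sequence alongside single-shock siblings and count survivors until day six. Embryos cycled without drug should remain unedited.

**Side effect:** More deletions will span several targets. Avoid cleanup that discards short amplicons, and state the unmappable fraction. Stay with one pulse if you need sparse labels or smaller deletions.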